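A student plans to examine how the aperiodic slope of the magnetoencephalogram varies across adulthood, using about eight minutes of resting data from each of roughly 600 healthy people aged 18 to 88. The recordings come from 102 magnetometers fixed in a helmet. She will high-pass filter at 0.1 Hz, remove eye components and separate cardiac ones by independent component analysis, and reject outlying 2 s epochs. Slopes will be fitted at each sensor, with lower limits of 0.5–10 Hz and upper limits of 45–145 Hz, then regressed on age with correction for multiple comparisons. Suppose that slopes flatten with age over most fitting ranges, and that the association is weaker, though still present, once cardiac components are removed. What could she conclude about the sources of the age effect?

She could conclude that cardiac activity accounts for part of the flattening with age, so the effect in uncorrected recordings should not be attributed entirely to the brain. An association also survives cardiac removal, which is compatible with a neural contribution.

Magnetometers readily pick up the heart's field, and that signal has its own broadband spectrum, which can change with age. The fitted slope therefore describes a mixture of sources. Comparing the same recordings before and after removing cardiac components shows that those components carry some of the age dependence. Independent component analysis does not separate sources perfectly, so the remainder is not necessarily all neural, and the reduction is not an exact measure of the heart's share.

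Older participants might move their heads more, but this is a poor explanation for the pattern. Head movement mainly adds slow fluctuations, and extra power at low frequencies would steepen the slope, whereas she finds flattening. It would also have little influence on fits beginning near 10 Hz, and epoch rejection removes the largest disturbances. Finally, the same movements occurred in the recordings used for both analyses, so they would not readily explain why removing cardiac components weakens the association.

She can report that the age effect is partly cardiac, and describe its size by comparing the age coefficients before and after removal across sensors and fitting ranges.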